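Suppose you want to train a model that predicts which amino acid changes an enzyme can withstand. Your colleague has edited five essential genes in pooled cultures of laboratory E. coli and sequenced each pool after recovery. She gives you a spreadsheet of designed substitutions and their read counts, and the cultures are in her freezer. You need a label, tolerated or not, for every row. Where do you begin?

Have her grow those pools for about 15 more generations before you label anything. Broken variants can survive recovery, and each gene sheds them at its own speed. Train on today's spreadsheet, and your model learns that enzymes whose mutants disappear slowly are forgiving.

So sequence every five generations at comparable depth, and plot the fraction of edits below ten reads. Take presence labels at one shared time when all five curves have flattened. Fifteen rests on thin evidence, so keep going if any curve is still climbing.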